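Functions often share parts, so one alteration can break several.

A bacterial small RNA may use the same bases to pair with two sites on a messenger. Mutating those bases breaks both contacts. If both are needed, repairing just one fails to restore regulation, and a real interaction is dismissed.

Likewise, replacing one cysteine in bacterially made AMPK, an energy-sensing enzyme, also removes a phosphorylation elsewhere, possibly because oxidation of the cysteine drives it. The mutant can then seem unresponsive to drugs. Both experiments change more than intended.

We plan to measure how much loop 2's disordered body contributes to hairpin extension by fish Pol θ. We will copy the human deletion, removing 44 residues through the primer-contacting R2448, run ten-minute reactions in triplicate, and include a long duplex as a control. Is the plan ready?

This cut also has an extra casualty. The primer contact corresponds to the second pairing site or the missing phosphate, although here the error is to exaggerate the body's role.

The plan needs more constructs. The published deletion's hairpin defect comes from losing the hinge arginine, whose return restores roughly normal activity. The duplex cannot reveal this, since one primer contact might matter mainly on difficult substrates. Add an interior deletion, an R2448 add-back and R2448A, and titrate each over a thousandfold range. If the first two work and the third is impaired, the body is dispensable in this assay.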